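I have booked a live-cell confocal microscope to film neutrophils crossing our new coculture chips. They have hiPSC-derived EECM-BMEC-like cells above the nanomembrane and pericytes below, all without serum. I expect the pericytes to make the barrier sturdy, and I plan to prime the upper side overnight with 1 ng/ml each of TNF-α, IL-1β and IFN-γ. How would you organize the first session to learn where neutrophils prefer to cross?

Spend it finding a much lower dose, or you may film neutrophils passing through holes. These endothelial layers usually break down around 25 pg/ml per cytokine and lose cells at 50 to 100, and pericytes cannot be relied on for protection. Prime chips apically with 0, 1, 10, 25, 50 and 100 pg/ml. Inspect every live membrane completely before adding neutrophils, taking care not to mistake pericytes for endothelial coverage. Choose a dose that gives crossing through a continuous layer. Expect about 10 pg/ml, but trust your pilot, as that estimate reflects only one line.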